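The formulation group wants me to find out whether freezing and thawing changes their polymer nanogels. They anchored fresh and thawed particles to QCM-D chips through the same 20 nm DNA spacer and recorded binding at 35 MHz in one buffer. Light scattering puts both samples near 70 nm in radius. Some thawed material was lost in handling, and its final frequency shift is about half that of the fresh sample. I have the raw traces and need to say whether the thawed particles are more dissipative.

Above all, I need to fit both traces to ΔD = a|Δf|^0.85 and compare a. With particles on spacers, frequency tracks the amount bound while dissipation rises only as about its 0.85 power. Half the loading would therefore raise ΔD/|Δf| by around 10% even if thawing did nothing. A straight-line intercept would serve for particles stuck directly to the chip, but here the ratio never settles as coverage falls.

So I'll reset both baselines just before binding, discard whatever is lost in noise or drift, and bin the rest up to the plateau. Then ln a is the average of ln ΔD − 0.85 ln |Δf|.

Support for that exponent comes from rigid spheres and vesicles, so I should verify it for nanogels with free log–log fits. Another shared slope is fine to use. Different slopes would mean comparing ΔD at equal |Δf|.

Before reporting a, with exponent, units and range, I'll check that ΔD/|Δf|^0.85 stays level and that the overlapping range gives the same answer.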